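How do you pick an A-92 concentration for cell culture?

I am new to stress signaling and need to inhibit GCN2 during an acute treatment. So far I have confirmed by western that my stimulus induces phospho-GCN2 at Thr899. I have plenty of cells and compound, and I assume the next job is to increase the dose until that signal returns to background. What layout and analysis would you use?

Base the decision on GCN2's substrate, eIF2α. A-92 can prevent its phosphorylation while leaving much of the Thr899 signal in place. Your proposed endpoint could make an effective drug look useless, or lead you to doses that raise phospho-eIF2α on their own. Those may be only a few times higher than the useful dose.

1. Prepare vehicle and roughly twofold dilutions, for example from 1.25 to 20 µM. Apply each to stressed and unstressed cells. You need the unstressed set to tell incomplete inhibition from stress caused by the compound.

2. Use the stimulus and timing planned for your real experiment.

3. Probe phospho-eIF2α (Ser51), total eIF2α and a loading control. Thr899 is optional evidence that the stimulus activated GCN2.

4. Divide phosphorylated by total eIF2α in every lane. Call the unstressed vehicle ratio B, the stressed vehicle ratio S, and each stressed, drug-treated ratio D. The fraction of the response remaining is (D − B) / (S − B).

5. Select the lowest dose that brings this close to zero while its drug-only lane stays at or below B. Keep that dose even if Thr899 is intense. A rebound in phospho-eIF2α further up the series probably means you have left the useful range.

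6. Compare with GCN2 knockout or knockdown, which should suppress the induction and give a similar phenotype. If your stimulus also engages PERK, PKR or HRI, baseline will be out of reach, so aim for the level in stressed GCN2-deficient cells.

Don't add more drug just to remove downstream effects. After UV, for instance, some translation arrest and stress granule formation survive GCN2 depletion.

The suggested range rests on thin evidence, and other labs' results are mixed, so let your own titration decide. Other inhibitors may behave differently.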